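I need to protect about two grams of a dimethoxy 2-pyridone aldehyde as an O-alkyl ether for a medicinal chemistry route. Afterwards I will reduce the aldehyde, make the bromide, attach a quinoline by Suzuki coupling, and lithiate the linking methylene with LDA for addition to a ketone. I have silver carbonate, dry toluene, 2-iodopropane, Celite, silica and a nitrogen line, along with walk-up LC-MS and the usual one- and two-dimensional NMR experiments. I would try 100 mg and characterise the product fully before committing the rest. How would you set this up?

Silver carbonate, toluene and a secondary iodide all favour O-alkylation, so I expect the isopropyl ether to dominate. Some iodide may be lost as propene, which an excess covers, and poor pyridone solubility may slow the reaction. Oxidation of the aldehyde is unlikely to matter in dry toluene and would show by LC-MS.

The costlier risk is carrying the N-isopropyl isomer forward. It has the same mass, its methine proton can have a similar shift, and both isomers can show an HMBC correlation to C2. Your planned characterisation still settles this, because HSQC should place an O-bound methine carbon near 68–72 ppm and an N-bound one around 45–55 ppm.

The ether also has to survive the route. Borohydride, mild bromide formation and Suzuki conditions should leave it intact, as cleavage generally needs strong protic or Lewis acid. With cold LDA, the methylene between two heteroaryl rings should be appreciably more acidic than the ring positions, and isopropyl introduces no competing benzylic site. Eventual removal is less certain on the finished alcohol, but isopropyl ethers usually cleave ahead of methyl ethers, so the choice is reasonable.

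Go ahead with the 100 mg trial. Stir it vigorously with about 1.5 equivalents of silver carbonate and 3 equivalents of 2-iodopropane in 3–5 mL of toluene, in a nitrogen-flushed, foil-wrapped pressure vial at 80 °C. Follow it by LC-MS, allowing overnight, then cool, filter through Celite with ethyl acetate and purify on silica. Once the NMR confirms the ether, run the remainder at the same ratios under nitrogen with an efficient condenser.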